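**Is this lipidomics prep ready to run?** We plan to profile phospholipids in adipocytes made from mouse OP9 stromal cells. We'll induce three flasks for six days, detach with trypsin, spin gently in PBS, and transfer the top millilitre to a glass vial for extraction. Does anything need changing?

**Best answer:** You're letting position in a tube define your sample. Whenever only one location is collected, any target that settles elsewhere goes unmeasured. Cultured pieces of mouse intestine, for instance, shed their lining into the medium, so harvesting just the tissue can miss an entire gene response.

Your top millilitre will probably hold few adipocytes, giving a weak, unrepresentative profile. Cultured adipocytes can float or sink, for unknown reasons. C3H10T1/2 cultures can give a floating layer to harvest and wash, but with day-six OP9, expect all stages in the pellet, about 7–40 µm across.

Save an unspun aliquot, then compare counts and diameters of nucleated, lipid-rich cells in the pellet and upper fractions before discarding anything. If your adipocytes have pelleted, separate them gently by size and extract the large cells.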